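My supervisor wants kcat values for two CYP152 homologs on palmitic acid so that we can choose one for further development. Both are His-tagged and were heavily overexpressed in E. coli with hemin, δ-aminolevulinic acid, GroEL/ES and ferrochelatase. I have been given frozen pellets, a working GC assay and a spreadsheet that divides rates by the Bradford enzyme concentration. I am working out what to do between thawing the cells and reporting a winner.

A quick kcat could be about twofold too low and might pick the wrong homolog. The spreadsheet treats every molecule as a catalyst, yet these cultures can leave roughly half without heme, and the fraction can differ between enzymes.

I should fill the vacant sites before purifying. After clearing each lysate and removing nucleic acids with 0.1% polyethylenimine, I will measure total protein and add hemin according to mg hemin = 0.02 × mg/mL protein × mL lysate. Each then sits for 16 hours, in the cold room as a precaution, before centrifugation, Ni-NTA and desalting. I anticipate about half again as much loaded enzyme.

Even then, about a quarter will remain empty, so the spreadsheet must divide by heme concentration from the pyridine hemochromagen assay. Stray bound hemin would inflate that denominator, so I will confirm that palmitate shifts the Soret band toward 390 nm. It is not established that enzyme loaded after lysis turns over equally fast. I will therefore purify a little of each untreated and compare rates per heme before ranking them.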